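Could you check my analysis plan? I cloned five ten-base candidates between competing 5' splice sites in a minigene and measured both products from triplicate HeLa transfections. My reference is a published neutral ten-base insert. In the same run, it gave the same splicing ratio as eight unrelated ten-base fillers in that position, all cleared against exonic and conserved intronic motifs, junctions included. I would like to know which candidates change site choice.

Most people would compare each candidate directly with the published insert, and here that is the right thing to do.

That comparison goes wrong when a reference chosen only for lacking exonic enhancers and silencers carries an intronic element. Such an element usually suppresses the intron-proximal site, so equally suppressive candidates appear inactive. Your reference, however, agrees with eight unrelated, screened fillers in the same reporter and cells. It is very unlikely that all of them share one hidden effect, so your baseline is sound.

For each transfection, calculate distal use as distal / (distal + proximal). Compare each candidate with the reference by a t test at p below 0.01, and report the difference in percentage points with its uncertainty. Higher distal use means a shift away from the proximal site, and lower distal use means a shift toward it.

You need no further constructs. State that the results apply to this minigene in HeLa cells, since the candidates may behave differently in their native genes.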